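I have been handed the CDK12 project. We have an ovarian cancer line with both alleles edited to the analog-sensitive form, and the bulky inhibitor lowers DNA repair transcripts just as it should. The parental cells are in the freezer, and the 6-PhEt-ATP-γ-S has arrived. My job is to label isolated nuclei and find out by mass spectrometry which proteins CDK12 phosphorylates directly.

All our validation concerns inhibition, which tells me little about how much label the endogenous kinase can deposit. I could use the line as it is and miss even RNA polymerase II.

So I will first express extra, tagged CDK12-AS in the knock-in. I need an immunoblot showing the increase and an immunoprecipitation showing bound cyclin K, since the kinase needs its partner to work. This might recover severalfold more sites, although the evidence is narrow. Weak labeling could reflect scarce enzyme or already occupied sites. Vacating sites with inhibitor is untested, so extra kinase comes first.

I will need at least two replicates of about 1 mg of nuclear protein each. My negative controls will be parental nuclei with analog and overexpressing nuclei with ordinary ATP.

I will swell cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors, then Dounce, pellet through 30% sucrose (1,000 × g, 10 minutes) and wash three times. The nuclei go into 2 mL of that buffer with 0.5 mM MnCl₂ and 100 µM analog, without ATP or GTP, and rotate for two hours at 30°C before pelleting.

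Before booking the spectrometer, I will alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. The overexpressing lane should clearly exceed both the plain knock-in and the controls.

After mass spectrometry, I will keep sites found in every replicate and neither control. I will look for polymerase II in its noncanonical repeats, because trypsin cannot cut the consensus ones.

Excess kinase may hit unnatural targets, so I will compare candidates with phosphoproteomics of inhibited cells at endogenous kinase levels, including a CDK12/13 inhibitor in case CDK13 compensates. Important hits get tested with purified kinase. Anything I fail to detect could still be a substrate.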